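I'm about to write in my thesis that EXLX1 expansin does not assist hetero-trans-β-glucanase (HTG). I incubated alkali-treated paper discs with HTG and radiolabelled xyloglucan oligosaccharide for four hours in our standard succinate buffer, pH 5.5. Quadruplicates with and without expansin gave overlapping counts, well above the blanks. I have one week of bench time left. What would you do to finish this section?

That sentence would turn a result at one pH into a verdict on the protein. Your buffer sits at HTG's optimum, where EXLX1's contribution can be undetectable even though it helps on either side. More replicates there are unlikely to settle the question.

Spend the week comparing expansin with matched buffer at pH 4.5, 5.5, 6.0 and 6.8, at least in triplicate. Confirm each pH in a scaled-up mock mixture, and run a time course first to find a duration that is linear throughout. Subtract inactivated-enzyme blanks, then tabulate both fold change and added rate, since fold change looks large when the baseline is low.

The likeliest place for a clear response is 4.5, with a milder one at 6–6.8, although the supporting evidence is narrow and your preparations may differ. Wherever you see stimulation, check that it grows with expansin dose, requires HTG, survives excess bovine serum albumin and disappears with soluble xyloglucan as donor. If nothing responds, write that you detected no enhancement between pH 4.5 and 6.8 under these conditions.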